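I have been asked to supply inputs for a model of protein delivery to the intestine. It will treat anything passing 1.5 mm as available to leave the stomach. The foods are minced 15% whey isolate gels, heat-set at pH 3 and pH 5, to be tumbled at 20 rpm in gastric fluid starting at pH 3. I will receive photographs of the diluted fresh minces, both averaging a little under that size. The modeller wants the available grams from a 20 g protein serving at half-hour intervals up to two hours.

These size data come from mince that has been spread out in liquid before meeting any pepsin. They describe separated starting pieces, whereas my model needs what gets through a mesh during digestion.

For the pH 5 gel, those amount to the same thing, because it all passes. For the pH 3 gel, about a fifth of the nitrogen stays behind from 30 to 90 minutes. I could easily hand over nearly 20 g when about 16 g is available, erasing the difference between the foods. Clumping might be responsible, or a few large fragments might erode slowly. I can get the inputs without settling that.

My plan is as follows.

1. I will write down the passage that the photographs predict and measure nitrogen in each fresh mince.
2. I will set up duplicate digests for 30, 60, 90 and 120 minutes, with blanks of enzyme and fluids. The endpoint alone would mislead me, since retention has gone by then.
3. I will sieve each at 1.5 mm and rinse with the same small quantity of water.
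4. I will weigh the filtrates and promptly weigh aliquots for nitrogen analysis, as evaporation would raise my values slightly.
5. I will calculate the passing fraction as (total filtrate nitrogen − blank nitrogen) ÷ fresh mince nitrogen, then multiply by 20 g.
6. I will compare each value with its image prediction.

The modeller must not read these numbers as hydrolysis. Early on, the pH 3 gel is actually the more hydrolysed, so that input would need a separate free amino group assay.

The numbers also belong to this method. A reciprocating probe with gradual acidification towards pH 2 lets nearly all the acidic gel through by 30 minutes, without that proving it more realistic. Wherever images and sieve disagree, I will send the sieve-based grams with the digestion conditions attached.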